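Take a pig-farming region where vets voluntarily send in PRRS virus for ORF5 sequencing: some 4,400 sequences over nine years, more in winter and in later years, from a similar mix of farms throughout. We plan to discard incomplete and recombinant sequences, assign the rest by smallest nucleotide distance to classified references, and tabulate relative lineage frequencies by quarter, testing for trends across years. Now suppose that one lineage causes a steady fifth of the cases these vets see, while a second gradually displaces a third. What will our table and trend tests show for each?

We expect the first lineage to hover near 20% with no trend, while the second rises and the third falls. Could heavier submission in winter and in later years create such patterns by itself? It would inflate raw counts, but we divide by each quarter's total. To bias those shares, the extra submissions would have to favour particular lineages, and our mix of farms stays similar. Effort therefore mainly affects precision: at an average of about 120 sequences per quarter, a 20% share has a standard error of roughly four percentage points. The straightforward reading holds, with a noisy but flat first lineage and, for any substantial displacement, significant opposing trends in the other two.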